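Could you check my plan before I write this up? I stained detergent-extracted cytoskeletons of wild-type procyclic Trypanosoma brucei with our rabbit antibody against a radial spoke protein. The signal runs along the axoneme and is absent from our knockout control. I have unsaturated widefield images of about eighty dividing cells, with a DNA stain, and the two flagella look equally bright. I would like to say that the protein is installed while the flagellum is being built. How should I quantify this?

Your reading is sound, and the images you have are enough to test it. Equal brightness can mislead when it comes from a fusion protein. A C-terminal tag can make a late component enter the growing flagellum, possibly by replacing the gene's 3′ untranslated region or disturbing the protein's interactions. You stained wild-type cells with a specific antibody, so both the gene and the protein are native, and there is no need to make tagged lines.

1. Pick cells with two kinetoplasts and one nucleus, and call the posterior flagellum the new one.
2. Trace both flagella, leaving out stretches where they overlap.
3. Subtract local background and divide each summed signal by the length traced. Otherwise the shorter flagellum will seem to be depleted.
4. Divide the new value by the old value in each cell, setting aside cells in which both are barely above background.
5. Plot the ratios against new flagellum length.

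If they stay near one from short flagella to long ones, report that the protein is incorporated during assembly.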